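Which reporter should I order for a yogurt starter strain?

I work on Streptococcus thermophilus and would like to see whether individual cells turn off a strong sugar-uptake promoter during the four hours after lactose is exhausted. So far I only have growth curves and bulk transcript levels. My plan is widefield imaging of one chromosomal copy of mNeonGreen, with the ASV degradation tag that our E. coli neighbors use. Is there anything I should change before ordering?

The same ssrA tag ending can give very different brightness and decay in different species. In the related S. pyogenes, ASV makes single-copy mNeonGreen nearly invisible under widefield illumination. LDD, which E. coli workers treat as stable, remains visible there and drops by about half within three hours of blocking translation. That may not carry over to your organism, so test before committing.

Order mNeonGreen with your species' own full tag ending in LDD, and derive the ASV and untagged versions by PCR. Integrate them all at one site, along with a promoterless control. Image growing cells in a low-autofluorescence medium, starting at 100× and about 300 ms, and discard any variant that does not clearly exceed that control. Do this by observation, because decay rates can predict brightness poorly.

Next, block translation with an antibiotic your strain is susceptible to. Subtract background and calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Keep the mildest visible tag that fades enough in four hours, and repeat the block at lactose exhaustion before calling any bright cell active.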